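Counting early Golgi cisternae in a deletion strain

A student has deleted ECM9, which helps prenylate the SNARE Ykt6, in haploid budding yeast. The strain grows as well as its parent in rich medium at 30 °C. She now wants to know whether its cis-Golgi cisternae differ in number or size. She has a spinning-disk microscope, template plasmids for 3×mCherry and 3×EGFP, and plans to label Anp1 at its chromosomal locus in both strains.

She should start with Yol107w-3×EGFP, which both backgrounds tolerate. Anp1 and Mnn9 are mannosyltransferase subunits, and tagged versions can be unobtainable in ecm9Δ despite its healthy growth, probably because the tag weakens an already strained pathway. Both also need retrograde transport to stay in the Golgi and are depleted there in this mutant. Even a small, tolerated tag could therefore make intact cisternae seem absent. Vrg4 supplies these enzymes with GDP-mannose, so it is no independent substitute.

1. Transform both strains together, tagging SEC7 as a positive control. If only the candidate fails, and only in the mutant, change markers.
2. Confirm that Yol107w colocalizes with Anp1 in the parent, since its cis specificity is unsettled.
3. In both strains, compare it with the late Golgi marker Sec7-3×mCherry, and measure total and punctate fluorescence before counting.
4. Restore ECM9 and check that any difference disappears.

The evidence covers one deletion in one background, with lethality inferred from failed construction. Dissecting tetrads from a tagged heterozygous diploid would test it directly.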